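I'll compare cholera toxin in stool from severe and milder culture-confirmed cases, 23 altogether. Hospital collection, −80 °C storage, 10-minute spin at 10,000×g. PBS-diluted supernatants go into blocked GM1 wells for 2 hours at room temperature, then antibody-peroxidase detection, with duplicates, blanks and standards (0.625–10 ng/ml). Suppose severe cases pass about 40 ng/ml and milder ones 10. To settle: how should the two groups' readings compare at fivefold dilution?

Fivefold dilution brings 40 ng/ml to 8 ng/ml and 10 ng/ml to 2 ng/ml, both within the standards. A wrong result despite good controls would have to arise in the stool itself, which buffer standards and blanks never encounter.

One candidate is proteolysis before assay. Erasing the difference would require severe samples to lose about three quarters of their toxin while milder samples lost none. However, GM1 capture depends on the compact, highly protease-resistant B pentamer, nicking of the A subunit leaves binding intact, and degradation effectively stops at −80 °C. Such a loss is unlikely with ordinarily prompt freezing.

Another is interference with capture by mucus or bile components. Cholera stool is already watery, and clarification and dilution reduce these further, while toxin binds GM1 very tightly. A fourfold difference in recovery between groups is improbable, and spiking a few specimens would measure any smaller effect.

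The severe group should therefore read about 8 ng/ml and the milder group about 2 ng/ml, a fourfold difference that converts back to 40 and 10 ng/ml. Raw absorbances may differ by less than fourfold if the curve flattens, and individual specimens above 50 ng/ml will need further dilution.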